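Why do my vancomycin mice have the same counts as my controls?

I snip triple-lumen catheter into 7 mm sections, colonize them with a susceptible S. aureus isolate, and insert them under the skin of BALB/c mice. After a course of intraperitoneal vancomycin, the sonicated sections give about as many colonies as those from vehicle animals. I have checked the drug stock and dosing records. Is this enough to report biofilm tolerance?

Best answer: Not yet, because you do not know that the vancomycin got to the bacteria. Each section contains three stagnant channels, which fill at the ends with host tissue and leukocytes. That probably limits drug entry. When you sonicate, the protected cells join the sample and can swamp any killing on the outside.

The main fix is to open the sections lengthwise and put the opened face down on the tissue. I would redo it this way.

1. Make the lengthwise cuts while the sections are still sterile. One cut may miss a channel in triple-lumen tubing, so inspect all three and keep the finished pieces uniform.
2. Leave them in serum overnight. Allow 90 minutes at 37°C for attachment from roughly 10⁶ cells/mL, rinse, and count some extras to see that loading is even.
3. Ease them into the tunnel with the grooves against the tissue beneath. Correct any flipped or stacked pieces before closing, in vehicle animals too.
4. Find when the burden stabilizes without treatment, and start then. Try three days, but verify it, as that timing applies to mice on dexamethasone.
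5. Do a small drug-versus-vehicle run first. A reasonable vancomycin regimen is 55 mg/kg intraperitoneally twice daily for five days. It can fail even on opened pieces if Candida albicans is also present.
6. At harvest, note which way each piece faces and whether it is plugged. Reduce each mouse to its average log10 CFU, then calculate control mean minus treated mean.
7. Include mice sampled just before dosing to separate killing from stasis, and replicate independently.

Support for this fix is modest and responses vary, so keep an unsplit comparison if you can, especially if vancomycin fails again. A response on opened sections does not mean that a closed line would be cleared. For flow or lock therapy questions, use an intact vascular catheter.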